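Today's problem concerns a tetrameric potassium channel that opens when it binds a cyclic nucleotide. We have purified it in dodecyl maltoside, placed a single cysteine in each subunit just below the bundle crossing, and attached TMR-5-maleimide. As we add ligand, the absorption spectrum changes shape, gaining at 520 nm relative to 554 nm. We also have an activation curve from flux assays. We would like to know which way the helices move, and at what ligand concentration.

The 520 nm band belongs to dark, stacked dye pairs called H-dimers, so you may want to say that the helices approach each other. But stacking also requires the dyes to turn face to face, and this label has almost no linker. A rigid, closed bundle can hold them close yet misaligned. Loosen it, and they may stack better even as their attachment sites separate.

We therefore need a separate measure of proximity. Identical dyes pass energy between them, with a Förster radius here of about 44 Å. This homo-FRET depolarizes their emission.

First, make two preparations, with about 0.07 and 0.55 dye per subunit. At labeling fraction p, the share of tetramers carrying k dyes is C(4,k)p^k(1−p)^(4−k). Labeled channels thus carry mostly one dye in the first preparation and mostly several in the second.

Second, titrate both, recording A520/A554, mean emission wavelength and anisotropy, r = (IVV − G·IVH)/(IVV + 2G·IVH). The letters give the excitation and emission polarizer settings, and G = IHV/IHH. The sparse sample should barely change, showing that ligand does not affect the dye directly.

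Third, and most importantly, follow the extra depolarization in the heavy sample. If its anisotropy climbs toward the sparse value, the sites are separating.

Fourth, confirm that mean lifetime is constant across loadings and ligand concentrations, because quenching can also raise anisotropy.

Fifth, fit the anisotropy decays with two exponentials, sharing the slow tumbling time between preparations at each concentration. Transfer too fast to resolve appears as missing initial anisotropy.

Finally, fit a separate sigmoid to each readout and compare midpoints with the flux curve. Prefer anisotropy, but do not extract distances without modeling dimers and mixed labeling.

Reversed stacking rests on limited evidence, and its explanation is unproven. Long linkers or flexible sites may behave conventionally, so establish the band's direction with known open and closed states.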